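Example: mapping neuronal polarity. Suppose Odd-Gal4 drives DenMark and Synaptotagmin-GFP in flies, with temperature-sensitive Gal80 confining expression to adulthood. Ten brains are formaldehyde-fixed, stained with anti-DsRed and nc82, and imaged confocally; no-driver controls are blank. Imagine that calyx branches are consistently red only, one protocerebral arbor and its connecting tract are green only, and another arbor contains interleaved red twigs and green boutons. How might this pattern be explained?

I picture one of these neurons developing with Gal80 holding both reporters off, so it builds its branches undisturbed. When the adult is warmed, repression lifts, and over hours to days the cell makes the two proteins and sorts them into compartments that already exist. DenMark accumulates in somatodendritic membrane, while Synaptotagmin-GFP travels down the axon and collects with synaptic vesicles. Brief dissection gives little time to rearrange that pattern, and formaldehyde then holds it in place. Anti-DsRed detects the mCherry in DenMark, GFP ordinarily remains fluorescent after this fixation, and nc82 outlines the neuropil.

Could the cell make so much DenMark that it spills into axons? That can happen with strong expression, and it would make me misread axonal twigs as dendrites. But substantial overflow should put red in the tract and boutons too. Here an entire arbor and its tract lack red, and even the mixed arbor has red and green in different structures. Spillover would have to be oddly selective in ten brains, so I think it unlikely.

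I also pause at the green tract, since I wouldn't want to count it all as synapses. The neuron has to ship Synaptotagmin-GFP along that route, so cargo caught in transit explains it readily. Blank no-driver controls argue against background staining or driver-independent expression.

I read the pattern as real compartmental polarity. The calyx branches are dendritic and probably receive input there, the green-only protocerebral arbor is an axonal output region supplied by the green tract, and the interleaved arbor contains both input and output structures, as is common in fly neurons. Because Odd-Gal4 labels several cells, that last arbor could be either mixed branches of individual neurons or overlapping dendrites and axons of different ones. Single-cell labelling would distinguish those arrangements.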